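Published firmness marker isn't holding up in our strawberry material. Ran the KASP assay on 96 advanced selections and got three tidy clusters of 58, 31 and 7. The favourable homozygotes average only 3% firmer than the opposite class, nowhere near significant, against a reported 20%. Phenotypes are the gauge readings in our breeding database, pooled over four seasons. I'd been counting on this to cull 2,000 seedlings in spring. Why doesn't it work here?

My best bet is that your test can't see the effect well, so the marker is unproven here rather than disproven. The likely causes, in order, are:

1. Advanced selections have already been chosen for firmness. Those with the soft allele probably survived by carrying compensating alleles, shrinking the difference. Unselected families avoid this bias.
2. Your comparison rests on seven plants and pooled records. Refit with season, picking date and family accounted for, using allele dosage across all 96.
3. Your gauge may not measure the published trait. Non-destructive compression can miss genetic differences, possibly by blending skin, flesh and berry size. Check both methods and your readings' heritability.
4. The marker may not track the causal allele in your germplasm, or may amplify another subgenome, even with tidy clusters. Run cultivars of published genotype, and try nearby markers.
5. The published 20% may be inflated, as discovery estimates often are.

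Do the reanalysis first and look at the confidence interval. If it includes 20%, you haven't contradicted the published effect.

The decisive test is 100 or so unselected plants from two or three segregating families, with ten fruit each over two picks at matched ripeness, comparing genotypes within families. If your gauge compresses rather than punctures, follow each reading with separate nine-point hand scores for skin and flesh, using trained assessors.

If you can't do that before spring, don't cull on this marker. Genotype the parents now, since it is only useful in crosses that segregate, then validate on those seedlings when they fruit. If space forces a cut, drop only unfavourable homozygotes, keeping a few families intact.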